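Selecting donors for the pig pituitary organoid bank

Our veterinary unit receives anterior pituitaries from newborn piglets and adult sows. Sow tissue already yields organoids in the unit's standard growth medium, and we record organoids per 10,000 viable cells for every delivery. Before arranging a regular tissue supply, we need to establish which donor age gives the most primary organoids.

1. **Rank donors only after trying two media.** A rich adult formulation suppresses neonatal mouse pituitary organoids. If pigs behave similarly, standard medium alone could hide our best source.
2. **Make a four-factor version.** Supplement the usual base with RSPO1, EGF, SB202190 and cholera toxin at house concentrations. This is a candidate recipe, supported only by limited mouse work.
3. **Divide each isolate between both formulations.** Use three or more independent isolates per age, with matching density, feeding and counting, so that each serves as its own control.
4. **Look for a piglet gain without a sow loss.** Test the age-by-medium interaction, accounting for isolate. If that pattern holds, rank donors in four-factor medium. Poorer sow growth would falsely enlarge the piglet advantage.
5. **Otherwise, withdraw supplements singly.** Note gains and losses, then test the necessary ones together in both groups, because factors can substitute for each other.
6. **Verify identity and expansion before banking.** Organoids should express SOX2 and lack pituitary hormones. Test passaging separately, since its requirements can differ.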